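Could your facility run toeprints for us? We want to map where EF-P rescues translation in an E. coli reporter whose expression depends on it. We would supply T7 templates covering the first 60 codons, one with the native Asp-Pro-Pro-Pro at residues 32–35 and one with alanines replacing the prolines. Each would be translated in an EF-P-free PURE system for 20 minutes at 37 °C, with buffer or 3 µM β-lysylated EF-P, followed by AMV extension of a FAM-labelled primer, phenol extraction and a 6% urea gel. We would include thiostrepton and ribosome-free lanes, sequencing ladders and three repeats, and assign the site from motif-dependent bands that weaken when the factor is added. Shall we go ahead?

Let's ride along with a ribosome on the native template. It translates about thirty codons, reaches Asp-Pro-Pro-Pro and struggles to join one proline to the next. We expect it to wait mainly with the second proline, codon 34, in the P site. Reverse transcriptase should then stop roughly 16 nucleotides downstream of that codon's first base. That leaves roughly 65 nucleotides of coding sequence beyond the toeprint, enough for a primer and a resolvable product.

Will the ribosome still be there when we look? Proline stalls are pauses, and translation can continue during extension. However, this is a strong motif, the mixture lacks EF-P, and PURE has no tmRNA or alternative rescue factors to clear the complex. Ribosomes that escape can also be replaced from behind, so we should see appreciable occupancy after 20 minutes. Phenol arrives only once the position is recorded in cDNA.

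With EF-P present, the waiting ribosome should bind the factor and move on. The protein carries the activating β-lysine, and 3 µM is comparable to or above usual PURE ribosome concentrations. The additional hydroxylation found in cells is not needed for rescue.

Could another band fool us? RNA structure can stop AMV, and the alanine codons might change that structure, but the ribosome-free lanes expose this. Thiostrepton identifies initiation complexes. A shortage of prolyl-tRNA could give a motif-dependent pause, but EF-P should not relieve it. Ribosomes collecting at the template's end would also appear with the alanine version. A queued ribosome might share the stall's dependence on EF-P, but it would sit roughly ten codons upstream, and the enzyme meets the leading ribosome first.

I'm fairly confident the design will locate the rescue site within this region, with little risk of misassignment given these controls. We should go ahead as planned.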